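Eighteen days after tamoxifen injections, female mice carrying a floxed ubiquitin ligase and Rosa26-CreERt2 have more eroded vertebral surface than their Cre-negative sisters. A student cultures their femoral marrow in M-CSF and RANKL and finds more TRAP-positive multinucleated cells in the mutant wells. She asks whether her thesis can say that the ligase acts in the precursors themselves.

**1. Can she make that claim?**
She cannot. Eighteen days in a mutant body might alone explain the marrow's greater osteoclast-forming capacity.

**2. Would more mice help?**
They would not, because each supplies cells with that same history.

**3. What would help?**
She should harvest uninjected mice of both genotypes, split their macrophages between 4-hydroxytamoxifen and vehicle, and confirm ligase loss before differentiation. A larger treatment-induced increase in Cre-positive cells supports her claim. Matching responses point towards other cells, without excluding functions in earlier progenitors or under signals missing from culture.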